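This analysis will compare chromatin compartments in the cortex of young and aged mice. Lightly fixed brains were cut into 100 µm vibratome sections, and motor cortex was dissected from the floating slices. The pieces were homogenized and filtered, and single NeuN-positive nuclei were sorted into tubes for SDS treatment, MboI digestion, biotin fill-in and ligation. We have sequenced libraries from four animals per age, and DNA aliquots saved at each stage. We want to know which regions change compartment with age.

A hasty assessment would reject these libraries because the sections were 100 µm thick, and would send us back to cut new brains for no benefit. Thickness matters when MboI must act inside an intact fixed section. In that setting, digestion can be poor above about 10 µm, so sections should be cut at 8–10 µm. Our nuclei were released and sorted before they met the enzyme. Each was surrounded by reaction buffer, and the slices served only to locate the cortex.

We will therefore follow the standard Hi-C analysis.

1. Run the saved aliquots on a gel, looking for a shorter smear after digestion and a return to high molecular weight after ligation.
2. Map the reads, remove duplicates, and report valid-pair and intrachromosomal fractions for each animal.
3. Downsample to equal depth and balance the contact matrices.
4. Calculate compartment eigenvectors for each chromosome, orienting their signs by gene density.
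5. Compare ages with animals as replicates, controlling the false discovery rate.

Any additional animals will also be sectioned at 100 µm.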